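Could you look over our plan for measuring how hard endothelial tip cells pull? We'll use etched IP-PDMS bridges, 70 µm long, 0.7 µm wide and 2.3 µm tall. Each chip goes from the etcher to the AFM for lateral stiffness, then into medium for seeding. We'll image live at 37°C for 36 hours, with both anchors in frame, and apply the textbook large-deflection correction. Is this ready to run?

Stage drift would be most people's worry over 36 hours, but with both anchors visible you can subtract it.

I'm more concerned that the gauge changes surroundings between calibration and use, and is then corrected as though it were free of stress. A narrow bridge can get much of its resistance from being stretched between its supports. Whatever alters that stretch alters the calibration, and theory that omits it describes a different spring.

Your bridges may be tightened by shrinkage and partly loosened by liquid. That explanation is untested, but the softening itself is real: immersion alone cuts their stiffness about sixfold. Your AFM step comes before it, so a 2 µm deflection would be reported as nearly 30 nN when it means about 5. The textbook correction would push that higher still, since it exaggerates stiffening where tension dominates. Nor can you substitute a simulation, because the wet beams are three to eight times stiffer than models lacking prestress allow.

Before running, move the calibration to after immersion. Push across the thin width at midspan, slowly, with a calibrated tipless cantilever within threefold of 0.002 N/m, and take the rigid reference curve in liquid too. Repeat on a spare chip in warm medium through the 36 hours, where stiffness should hold steady. The evidence for linearity reaches only about 2 nN, so extend your curves to the largest deflection you expect. Then drop the correction, and read forces directly from those wet curves.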